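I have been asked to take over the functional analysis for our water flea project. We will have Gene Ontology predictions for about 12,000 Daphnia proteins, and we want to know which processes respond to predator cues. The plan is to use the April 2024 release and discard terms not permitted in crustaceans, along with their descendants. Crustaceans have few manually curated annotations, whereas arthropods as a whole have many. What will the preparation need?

First I need to know what the deletion would take with it. In green plants, pruning this release removes some curated annotations: Arabidopsis root genes lose epidermal cell fate specification because it sits beneath a barred term. I can't assume that crustaceans are affected, but if they are, real functions would vanish before I tested them.

I'll list the terms due for deletion, once following "regulates" links and once ignoring them, and intersect both lists with manually curated annotations. Crustacean records are too sparse for an empty result to mean much, so I'll use all arthropods.

No overlap means I can prune. A few matches mean reading their sources, remembering that an insect function need not apply to Daphnia. I'll move annotations where a better term fits, exempt sound terms, drop unsupported annotations and prune the rest. Many valid matches would lead me to assemble an allowed set from curated terms, crustacean-only terms and all their ancestors, then inspect it for foreign ancestors and missing functions.

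My first job is to download the arthropod annotations.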